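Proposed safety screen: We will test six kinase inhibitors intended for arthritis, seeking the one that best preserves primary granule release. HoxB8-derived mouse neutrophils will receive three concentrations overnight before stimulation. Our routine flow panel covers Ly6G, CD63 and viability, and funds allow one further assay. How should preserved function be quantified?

Reviewer's comment: Your panel would identify an organelle by one label in an altered cell state, where that label may report something else. Nematodes offer a warning: bright spots of fed fatty acid dye are gut granules in ordinary late larvae, but mostly lipid droplets in newly dormant daf-2 larvae.

Depending on the pathway disrupted, CD63 can reach half its usual level without any stimulated myeloperoxidase release, probably arriving on other vesicles. You could advance a drug that abolishes the function you hope to spare.

Spend the funds on a myeloperoxidase ELISA of supernatants. Include unstimulated wells for every drug and concentration, since impaired kinase signalling can also reduce resting CD63. Subtract those baselines, exclude toxic doses, and rank by the fraction of vehicle myeloperoxidase release retained across at least three experiments.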